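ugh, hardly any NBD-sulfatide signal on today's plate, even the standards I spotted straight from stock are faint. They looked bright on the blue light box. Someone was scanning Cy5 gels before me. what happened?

The scanner is probably still on the Cy5 settings. NBD absorbs around 465 nm and emits around 535 nm, so a red laser and far-red filter will barely see it. Standards that look bright on the blue box but faint in the scan point to the readout, and your samples are probably fine.

Keep the plate dry and under foil, then work through these:

1. Select the 473 or 488 nm laser, or blue epi-illumination, with an emission filter around 520 to 540 nm. The preset is usually called Cy2, FAM, FITC or Alexa 488. Check excitation and emission separately, and if filters are swapped by hand, make sure the right one is actually installed.
2. If the channel is right, check the PMT voltage or exposure, which may have been turned down for bright gels. Copy the settings from your last good image file, then do a quick, coarse scan of the standards and adjust until they are strong but unsaturated.
3. If it's still faint, check orientation and focus. The silica should face the optics, especially with aluminum-backed plates, which block the light completely. The focal height may also have been left raised for gels between glass plates.

The quickest confirmation is today's image metadata, which should show the laser and filter used. If a corrected scan doesn't help, put the plate back on the blue box. If it's still bright, the scanner's blue channel may be faulty, which a fresh spot of stock or fluorescein will confirm. If it has faded, it may have bleached under the light, so rerun any remaining extract with fresh standards.

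To rescue today's data without the scanner, photograph the plate on the blue box through the amber filter, using a fixed exposure that doesn't saturate. That gives reasonable product-to-substrate ratios if the illumination is even. Once the scan works, save your own NBD preset and load it each time.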